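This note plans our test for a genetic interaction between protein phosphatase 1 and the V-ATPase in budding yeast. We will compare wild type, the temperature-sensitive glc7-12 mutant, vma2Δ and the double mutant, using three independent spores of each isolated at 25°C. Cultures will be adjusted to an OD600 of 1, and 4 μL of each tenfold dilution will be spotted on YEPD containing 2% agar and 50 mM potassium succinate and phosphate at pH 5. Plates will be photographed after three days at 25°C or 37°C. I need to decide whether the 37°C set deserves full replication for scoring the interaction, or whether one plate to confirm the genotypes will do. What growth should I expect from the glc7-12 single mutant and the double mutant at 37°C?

The obvious expectation is that neither strain grows at 37°C, leaving us nothing to score. But a restrictive temperature belongs to an allele on a particular medium, normally ordinary YEPD. Our plates are buffered at pH 5, which suits vma2Δ, and contain added potassium, so we need to ask whether glc7-12 still fails on them.

Osmotic support can rescue temperature-sensitive mutants, although 50 mM buffer supplies far less than the usual 1 M sorbitol, so that route seems unlikely. Potassium and pH are harder to dismiss. Glc7 influences ion homeostasis, and both variables affect membrane potential and proton balance. The allele's mitotic defect might be indifferent to them, but nothing in our setup establishes that, so rescue is a real possibility.

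If glc7-12 does grow, would the double mutant follow? Not necessarily, because losing the V-ATPase disturbs cytosolic pH and ion handling, on which the rescue could depend. Then 37°C might be our most informative condition, especially if the allele is nearly normal at 25°C. Heat could also impair vma2Δ alone, but we already have that strain for comparison, and three spores each should expose background modifiers.

A single plate would therefore be unreliable even for genotyping, since a true glc7-12 spore might grow. Full replication costs us only a few plates spotted from the same dilutions.

We should replicate the 37°C set fully and score the double against what the two singles together predict. My tentative expectation is that glc7-12 retains some growth on this medium while the double grows little or not at all. I am unsure of that rescue, but confident we shouldn't assume both will be dead. Alongside them, we should spot wild type and glc7-12 on ordinary YEPD at 37°C, which confirms the temperature sensitivity and shows whether our medium has changed it.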